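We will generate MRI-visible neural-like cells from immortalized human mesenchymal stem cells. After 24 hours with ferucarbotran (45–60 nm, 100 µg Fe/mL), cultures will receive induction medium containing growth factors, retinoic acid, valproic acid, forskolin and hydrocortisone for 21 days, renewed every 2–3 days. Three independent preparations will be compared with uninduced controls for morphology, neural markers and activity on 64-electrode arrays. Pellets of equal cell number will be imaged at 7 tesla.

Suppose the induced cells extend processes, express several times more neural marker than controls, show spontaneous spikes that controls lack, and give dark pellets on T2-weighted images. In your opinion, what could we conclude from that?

The first question is whether the label lasts 21 days, since immortalized cells can dilute it by dividing. Roughly 10 pg of iron per cell, packed at a few hundred million cells per millilitre, gives about 50 mM iron in a pellet. A few tenths of a millimolar should visibly shorten T2, leaving room for roughly seven doublings. Induction should slow division considerably, and lysosomal breakdown over weeks is unlikely to use up that margin. Dark pellets are therefore credible, although the signal may bottom out and cannot be read as iron content.

The iron could also disturb differentiation through oxidative stress. However, most stays in coated particles within lysosomes and is released slowly enough for ferritin to buffer it. To overturn the finding, it would have to produce the markers and spikes itself, which is implausible and would also show in equally labelled uninduced cells. Partial inhibition remains possible but would not erase a positive result.

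Finally, forskolin and stress can create process-like shapes within hours, and mesenchymal cells express some neural markers at baseline. Those observations alone would be weak, but their presence after three weeks alongside spikes absent from controls is considerably stronger evidence.

The reasonable conclusion is that ferucarbotran-labelled cells can acquire a neural-like, electrically active phenotype and remain detectable as pellets at 7 tesla. This does not establish mature neurons or visibility after transplantation. Tetrodotoxin block would identify the spikes as sodium-dependent action potentials, and unlabelled induced cultures would be needed to claim that the label has no effect at all.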